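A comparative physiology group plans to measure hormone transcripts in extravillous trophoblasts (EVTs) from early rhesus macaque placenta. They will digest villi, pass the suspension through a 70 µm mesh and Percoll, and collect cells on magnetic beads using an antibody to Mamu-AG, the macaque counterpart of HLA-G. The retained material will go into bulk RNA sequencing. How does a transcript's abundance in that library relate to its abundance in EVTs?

A library represents everything the selection retains. In human first-trimester villous digests, anti-HLA-G selection can retain multinucleated syncytiotrophoblast fragments alongside EVTs, despite straining and Percoll. With another species and antibody, this is a risk to check, so the derivation must allow for a second source of RNA.

Let f be the fraction of retained objects that are fragments, and let each hold r times as much RNA as an EVT. Ignoring other cells, their share of the RNA is

w = fr / (1 − f + fr).

If a transcript has relative abundance E in EVTs and S in fragments, the library reports

M = (1 − w)E + wS.

Reading M as E therefore introduces an error of w(S − E). The error is greatest for transcripts that are abundant in syncytium and scarce in EVTs, and for those even a small w can supply most of the signal. None of this depends on why fragments are retained, which is unsettled.

M alone cannot separate the two sources, so examine the material before lysing it.

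1. Stain an aliquot with Hoechst and score about 600 objects, distinguishing nuclei in a shared cytoplasm from clumps of separate cells. Human fragments are about 25–80 µm across with 5–15 nuclei, but macaque fragments may differ.
2. Estimate f as fragments divided by objects. Finding none puts it below about 3/600, or 0.5%, which still warrants caution for very abundant syncytial transcripts.
3. If you see fragments, pick small mononucleated cells by pipette under a microscope and confirm their identity with markers validated in macaque.
4. Compare your hormone transcripts by qPCR in those cells and in whole eluate. This approximates E and M separately.

Picking is workable at small scale in human preparations, but unproven for bulk yields. Sequence the whole eluate if fragments are absent or do not affect your targets, and otherwise separate by size and recount first.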